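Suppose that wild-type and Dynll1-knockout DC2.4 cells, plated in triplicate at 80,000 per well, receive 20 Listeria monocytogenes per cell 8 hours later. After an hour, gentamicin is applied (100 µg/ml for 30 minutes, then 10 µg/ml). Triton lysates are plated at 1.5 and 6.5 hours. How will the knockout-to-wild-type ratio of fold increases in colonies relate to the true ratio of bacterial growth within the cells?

The measured ratio should be close to the true ratio of net intracellular growth, within plating error. If the bacteria really increase twice as much in the knockout, its fold increase in colonies should be about twice that of the wild type.

The 1.5-hour count measures the bacteria that have entered the cells and survived, since the strong gentamicin pulse kills nearly all of those outside. The lower dose then suppresses growth in the medium. Triton releases the protected bacteria while leaving Listeria viable. Dividing each line's 6.5-hour count by its own starting count removes differences in cell number and initial uptake.

One might wonder whether gentamicin gets into the cells and holds back growth. It crosses membranes poorly, although some enters by pinocytosis. To distort the ratio, it would have to kill appreciably more intracellular bacteria in one line than in the other. Here the strong pulse is brief, the maintenance dose is modest, and both lines receive the same treatment for only five further hours. Nothing given suggests a large difference in exposure, and any shared proportional loss cancels.

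For example, if wild-type counts rise tenfold and knockout counts rise thirtyfold, the ratio of three indicates roughly three times as much net expansion in the knockout, reflecting the balance of bacterial division and killing over those five hours.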